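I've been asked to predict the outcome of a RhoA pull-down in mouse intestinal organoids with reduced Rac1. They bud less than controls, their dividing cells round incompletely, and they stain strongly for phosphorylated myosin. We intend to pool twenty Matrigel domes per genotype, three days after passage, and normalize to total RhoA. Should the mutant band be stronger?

The rounding defect occupies a brief stage, whereas the sample collects every stage at once. In a sum like that, steady contributions dilute a changing one and contrary contributions subtract from it. Worm researchers face this when they add up body bends: stronger undulation comes with weaker turning, so a real change in movement can leave the sum flat.

For me, the changing contribution would come from cells about to divide, set against all the other cycling and differentiated cells. If one cell in ten doubled its activity, with the rest equal, the band would gain only 10%. I doubt I could see that, and we might go looking for another myosin regulator prematurely.

In collecting duct cells, Rac1 loss increases RhoA activity during G2 while leaving unsynchronized lysates apparently normal. For organoids that is only a suspicion, and the phase could differ. I'll propose asynchronous, G1/S and G2 samples side by side, starting from a double 2 mM thymidine block and about 9 µM RO-3306 for 16–20 hours. I'll find the shortest exposures that enrich both genotypes comparably without killing cells, then lyse before they can enter mitosis.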